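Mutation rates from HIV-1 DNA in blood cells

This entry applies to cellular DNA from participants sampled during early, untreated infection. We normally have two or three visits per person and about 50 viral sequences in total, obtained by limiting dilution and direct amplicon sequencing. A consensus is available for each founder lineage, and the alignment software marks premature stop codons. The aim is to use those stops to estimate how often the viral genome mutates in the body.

Identical stops can be copies of one mutation or separate hits on a hotspot. Ordinary polymerase errors almost never coincide in 50 genomes, but APOBEC3 editing, which is common in cellular HIV-1 DNA, repeatedly hits the same sites. Counting every carrier exaggerates inherited events, while merging every match erases editing events.

1. Screen for excess G-to-A changes at tryptophan codons in APOBEC3-preferred contexts. This step matters most, because edited stops can outnumber all others.

2. If editing is present, give its target sites their own count, denominator and rate. Merge their repeats only with evidence of common descent, such as shared linked mutations outside hotspots. With 5% of targets edited in 50 genomes, automatic merging would lose over half the edited stops.

3. At the remaining sites, list every stop one base away from its founder consensus. Record participant, lineage, visit, position and substitution, so that matches can be traced.

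4. Pool each participant's visits and count each matching group once to obtain N, because defective genomes can persist between visits. Keep different participants and clearly distinct founder lineages separate, since their stops arose independently.

5. Sum the possible stop-creating substitutions at these sites over all scored genomes to obtain T. Include identical genomes, because each could have revealed a mutation.

6. Calculate μ = 3N/T per nucleotide per cycle, which assumes three equally likely substitutions per base. Use an exact Poisson interval, because events are few.

7. Calculate R × n(n−1)/2 × (μ/3)² for a participant with n genomes and R opportunities per genome. This is the expected number of chance matches and should be far below one. It does not apply to edited sites.

8. Report both rates, the repeats and the unmerged estimate, so readers can judge the counting. Investigate stops shared by many participants as hotspots or artifacts. Treat the per-cycle figure cautiously, since even a stop seen once may be old.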